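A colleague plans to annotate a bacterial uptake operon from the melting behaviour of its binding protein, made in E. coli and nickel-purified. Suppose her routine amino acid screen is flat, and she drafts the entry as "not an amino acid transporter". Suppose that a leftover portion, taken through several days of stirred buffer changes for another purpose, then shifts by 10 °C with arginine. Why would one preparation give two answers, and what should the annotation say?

Her draft would rest on a negative that cannot be trusted. Solute binding proteins that bind a common metabolite tightly can be silent after ordinary purification and shift by about this much after exhaustive dialysis. That behaviour is documented thinly, mainly in one arginine binder, and its cause is not settled. Host ligand may be carried through purification, though added ligand should normally still stabilise the protein. The washing may instead remove something that interferes, such as nickel or imidazole.

If she needs the reason, she should split one preparation between her usual treatment and four strongly agitated dialysis steps, matching buffer, time and temperature. She should then melt both portions with and without arginine. A lower baseline melting temperature with a new shift suggests carryover, whereas a new shift on an unchanged baseline suggests interference.

The annotation does not depend on that distinction. She should withdraw the draft, rescreen the whole panel with exhaustively dialysed protein, and test arginine and its relatives by isothermal titration calorimetry. If binding is confirmed, she should list arginine as the transporter's likely substrate.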